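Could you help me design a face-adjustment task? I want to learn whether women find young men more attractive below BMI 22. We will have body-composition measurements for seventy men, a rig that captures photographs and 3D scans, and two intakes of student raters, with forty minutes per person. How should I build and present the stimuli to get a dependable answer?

Your only planned replication is across people, and it would be natural to give them all one display. Whenever every repeat shares such a choice, its contribution goes uncounted and the answer looks firmer than it is. Biophysicists can watch a motor-coated bead pull the same way many times, only to see it reverse after tumbling, probably because different motors now touch the track.

Choosing one display is like placing that bead once. With photographs alone, both intakes would probably favour slimming, and you would overgeneralize.

Preferred weight is about 21 in frontal photographs but about 22 in 3D front and half-profile views. The gap, typically 1.4 units, is unexplained and dwarfs differences between rater groups. Build both formats from the same men, with separate fat and muscle transforms in fifteen steps spanning ±4 BMI units. Have every woman adjust both in randomized blocks, then test each format against 22 and label each optimum with its display.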